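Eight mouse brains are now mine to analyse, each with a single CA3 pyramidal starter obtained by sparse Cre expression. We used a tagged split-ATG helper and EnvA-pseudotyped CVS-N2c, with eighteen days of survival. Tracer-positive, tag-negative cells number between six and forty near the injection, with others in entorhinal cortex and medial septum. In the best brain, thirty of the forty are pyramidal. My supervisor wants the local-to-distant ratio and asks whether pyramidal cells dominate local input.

Before dividing anything, I need to know how many nearby cells would light up without a starter. Split-ATG helpers still leak a little TVA without Cre, enough for tracer entry but apparently too little tag to stain or glycoprotein for distant spread. Clean pseudotyping does not prevent this. Background could be on the scale of my local counts, although its size is poorly established and I must measure ours.

First, I will set up several no-Cre mice with our batches, doses, coordinates and section sampling. They must also survive eighteen days, because an earlier endpoint would miss accumulating label.

Second, I will tabulate local non-starter cells, L, and distant cells, D, for each experimental mouse, and local cells, B, for each control. I will check that control entorhinal cortex and septum are empty, and compare how far labelling spreads in each group.

Third, my headline ratio will be (mean L − mean B)/mean D. Bootstrapping mice from both groups gives an approximate interval. Zero or negative corrected counts are possible, so I will not take logs.

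Fourth, I will compute (L − Bmax)/D brain by brain, using the highest control count. If the six-cell brain does not exceed Bmax, I will call its local labelling indistinguishable from background and retain it. Dropping it would bias the ratio upward.

Fifth, I will assume every background cell is pyramidal and calculate (C − Bmax)/(L − Bmax), where C is the pyramidal count. For the best brain, a hypothetical Bmax of 20 would turn 30/40 into 10/20, erasing the majority.

Finally, I will present raw, control and corrected values together, claiming only what holds after subtraction. Until controls exist, the raw ratio is an upper estimate. Even afterwards, I cannot pick out the true inputs, another control might exceed Bmax, and labelled cells remain a small, possibly biased sample.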